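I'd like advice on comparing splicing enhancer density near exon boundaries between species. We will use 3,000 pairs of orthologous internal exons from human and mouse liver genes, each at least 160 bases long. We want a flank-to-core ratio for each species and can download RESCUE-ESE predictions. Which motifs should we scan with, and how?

Whenever each species has its own predicted list, a faulty prediction can masquerade as an evolutionary difference. The main danger is a list at odds with its own genome. The zebrafish one, mostly C-rich and A-poor, favours amino acids avoided near fish boundaries despite their mammal-like trends, and so probably hides enrichment. This is why lists are judged by composition and by agreement with motif-free trends.

Your species are human and mouse, and both lists are already known to favour the amino acids preferred near boundaries. Go ahead with each species' own list. Count matches in flanks and cores, divide by the number of hexamer windows in each region, and compare the ratios across your exon pairs.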